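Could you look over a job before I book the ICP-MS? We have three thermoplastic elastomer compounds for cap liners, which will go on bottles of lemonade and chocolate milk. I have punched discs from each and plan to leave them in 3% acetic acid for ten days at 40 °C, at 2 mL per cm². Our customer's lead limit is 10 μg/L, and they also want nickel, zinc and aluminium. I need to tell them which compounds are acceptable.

Punch a second set of discs and soak them in 50% ethanol under identical conditions, giving each liquid its own blanks. Your acid test speaks for the lemonade but leaves the chocolate milk untested. A compound that barely releases lead into acid can exceed your limit in ethanol, and nickel can also rise sharply. Keep the acid set, which usually yields more zinc and aluminium. Do this for all three compounds, since sharing a polymer family guarantees nothing. Accept a compound only when every metal's larger result meets its limit.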